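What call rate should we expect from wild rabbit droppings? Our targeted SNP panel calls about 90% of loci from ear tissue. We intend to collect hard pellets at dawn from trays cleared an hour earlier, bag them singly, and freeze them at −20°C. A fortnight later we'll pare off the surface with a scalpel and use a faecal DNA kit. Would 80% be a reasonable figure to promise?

I wouldn't promise it. Your plan relies on slicing away a coating that is far thinner than any slice. Wherever that is attempted, much of what is collected is probably backing material, and some of the coating stays behind. Washing may separate the two more cleanly.

On a dropping, the animal's cells form the coating, and the backing is fibre, microbes and inhibitors. So I'd expect your rate to fall well short of the tissue figure, and you might wrongly blame the panel or the hour on the tray. As a rough guide, fresh koala pellets handled your way yield only a third or so of their loci. Shaken in lysis buffer before freezing, they come close to tissue. That evidence is from a single species, so your own number has to be measured.

Try both methods on pellets from a few rabbits for which you have ear tissue. For washing, bring tubes with room for a pellet to move, preloaded with the kit's starting volume of lysis buffer. Shake each fresh pellet without crumbling it, since just standing it in buffer is unlikely to help much. Lift it out, freeze the liquid promptly, and extract from that alone. Check call rates and agreement with tissue, and base your promise on the method that does better.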